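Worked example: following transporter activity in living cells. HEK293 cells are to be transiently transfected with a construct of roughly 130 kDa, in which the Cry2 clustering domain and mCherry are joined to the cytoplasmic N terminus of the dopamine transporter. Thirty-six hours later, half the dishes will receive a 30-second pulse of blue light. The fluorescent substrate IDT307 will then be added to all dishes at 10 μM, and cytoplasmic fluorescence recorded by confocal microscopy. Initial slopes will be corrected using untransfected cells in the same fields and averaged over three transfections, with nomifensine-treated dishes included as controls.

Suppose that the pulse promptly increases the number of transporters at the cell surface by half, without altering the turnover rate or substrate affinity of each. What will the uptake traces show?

IDT307 is barely fluorescent in solution but lights up after the dopamine transporter carries it into a cell. The initial slope therefore follows the uptake rate, which at a fixed substrate concentration is proportional to the number of working surface transporters.

One might ask whether the large Cry2–mCherry tag hinders delivery to the membrane or slows transport. It would matter if it left no measurable uptake, but this transporter generally tolerates fluorescent proteins on its N terminus. Any partial handicap is shared by pulsed and unpulsed dishes, which express the same construct, so it cancels in their ratio. With turnover and affinity unchanged, 1.5 times as many surface transporters give 1.5 times the influx.

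Both sets of traces will rise roughly linearly at first, and the corrected initial slope will be about 50% steeper after the pulse. For example, a control slope of 100 units per minute would become about 150. Nomifensine-treated cells will stay nearly flat, close to untransfected cells, with or without the pulse.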